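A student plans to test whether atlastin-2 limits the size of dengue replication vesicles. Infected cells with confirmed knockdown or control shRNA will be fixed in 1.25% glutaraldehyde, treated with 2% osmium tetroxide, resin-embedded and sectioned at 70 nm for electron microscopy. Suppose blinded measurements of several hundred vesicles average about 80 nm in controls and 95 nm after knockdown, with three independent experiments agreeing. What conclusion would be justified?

A dengue replication vesicle is an invagination of the ER membrane, held in shape by viral proteins within a living cell until fixative arrives. Glutaraldehyde cross-links those proteins within seconds to minutes, osmium then stabilises the lipids, and dehydration and embedding cause some shrinkage. The measured vesicle may therefore be smaller than it was in life. To create this result from equal starting sizes, however, control vesicles would have to shrink about 16% further than knockdown vesicles in all three experiments. That is unlikely for the same structure processed in the same way.

The vesicle next meets the knife, and a 70 nm section captures only part of it. If the section contains its equator, the projected outline shows nearly its full diameter, whereas a grazing cut gives a smaller, fainter cap that may go uncounted. This lowers both means modestly and by similar proportions. Equal-sized round vesicles would not yield a reproducible 15 nm gap unless one group were consistently sampled much further from the equator, which is implausible with matched sections and hundreds of blinded measurements.

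The justified conclusion is that atlastin-2 knockdown increases replication vesicle profile diameter by about 15 nm, or 19%, most likely reflecting real enlargement. For roughly spherical vesicles, that corresponds to about 1.7 times the volume. This supports a role for atlastin-2 in limiting vesicle size, although it does not distinguish direct action at the vesicle from an effect through ER organisation. Rescue with shRNA-resistant atlastin-2 would strengthen the attribution to that protein.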